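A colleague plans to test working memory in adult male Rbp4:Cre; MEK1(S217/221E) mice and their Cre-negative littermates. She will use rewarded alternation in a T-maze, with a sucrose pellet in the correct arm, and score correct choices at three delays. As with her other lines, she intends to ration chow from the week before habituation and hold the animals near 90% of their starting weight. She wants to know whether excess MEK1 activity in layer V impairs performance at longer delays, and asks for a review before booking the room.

A score in this maze comes from a mouse that is hungry enough to run and well enough to finish, so the feeding schedule helps produce every data point. That schedule is what I would change. On anecdotal evidence, these mutants can sicken and die under ordinary mild restriction, and a 90% weight floor has not been shown to protect them. Nor is the manipulation confined to cortex. Rbp4:Cre also recombines in the liver, which is enlarged in these mice, although blaming the deaths on it would be a guess.

She should replace the rationing with a brief daily fast, as follows.

First, track weight, condition and survival in freely fed mutants and littermates at testing age. This can reveal illness that develops regardless of diet.

Second, agree on humane endpoints with the veterinary staff, covering appearance and behavior as well as weight.

Third, remove food for only 2-4 hours before one short daily session, and return it afterward. Start at 2 hours, use only healthy animals, and treat controls identically so that genotype is not confounded with feeding.

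Fourth, check daily for stable weight, good condition and enough completed runs to score. With a 5-minute daily pellet-reaching session, both genotypes learn over five days on this schedule. She will need to see for herself whether it motivates maze running, and its benefit to survival remains unproven.

Fifth, record omissions and running times separately from wrong choices. These mutants move less in an open field, and a mouse that stays in the start arm has not made a memory error.

If mutants sicken on the brief fast, or while freely fed, she should stop fasting them and consider brain-restricted targeting. My recommendation is to drop the week of rationing and book the room for a 2-hour-fast pilot once the baseline health checks are satisfactory.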